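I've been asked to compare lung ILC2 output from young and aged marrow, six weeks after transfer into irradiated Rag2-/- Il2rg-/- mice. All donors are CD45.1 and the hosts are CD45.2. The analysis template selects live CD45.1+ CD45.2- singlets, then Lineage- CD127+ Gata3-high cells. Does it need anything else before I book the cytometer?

When would I distrust a Gata3 count? Some colonies of these hosts have a few lung cells of their own that are Lineage- CD127+ Gata3-high, without ST2 or CD25. Not every lab sees them, so one checks locally. They get mistaken for graft cells when both sides carry the same CD45 allele.

My template starts from CD45.1+ CD45.2- cells, which already excludes the host. Demanding ST2 and CD25 would add nothing about origin and could discard real donor cells. I'll keep the routine irradiated, no-marrow controls and run the template unchanged.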